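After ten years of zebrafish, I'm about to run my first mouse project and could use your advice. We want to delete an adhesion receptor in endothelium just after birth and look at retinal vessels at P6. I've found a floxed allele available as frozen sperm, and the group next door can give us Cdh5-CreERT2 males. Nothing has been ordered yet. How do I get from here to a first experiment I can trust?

Check the allele before ordering. Confirm that deletion gives a null, homozygous floxed mice are healthy, and any selection cassette is gone, since a knockout-first allele needs a Flp cross. Ask whether anyone has live mice, which could save three months. Otherwise, arrange IVF and animal approvals now, and allow nine to twelve months.

Most floxed alleles work, but an insertion occasionally disrupts the gene without Cre, leaving your controls deficient too. Unless the supplier can show normal expression in homozygotes, sequence the insertion junctions and intercross some hets alongside your first cross. Look for about 25% homozygotes at weaning, with receptor levels matching wild-type littermates.

Cross recovered hets to Cdh5-CreERT2, then breed towards flox/flox Cre-positive males and flox/flox Cre-negative females. Half of each litter will be knockouts and half controls. Bring in a reporter such as Ai14 if convenient, but verify loss of your receptor by staining or qPCR on sorted lung endothelium, because reporters can overstate deletion.

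A standard start is 50 µg tamoxifen in corn oil, given intragastrically to every pup on P1, P2 and P3. Include treated Cre-positive pups without the floxed allele, because CreERT2 activation alone can impair retinal angiogenesis.

At P6, weigh the pups, fix eyes in 4% PFA for two hours on ice, and stain flat mounts with isolectin B4 and ERG. Score outgrowth, branching and sprouts blind, aiming for six to eight pups per genotype across at least three litters. Count each pup as one replicate and compare littermates of similar weight.

Practise on spare wild-type pups while you wait, as the first few retinas usually tear.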